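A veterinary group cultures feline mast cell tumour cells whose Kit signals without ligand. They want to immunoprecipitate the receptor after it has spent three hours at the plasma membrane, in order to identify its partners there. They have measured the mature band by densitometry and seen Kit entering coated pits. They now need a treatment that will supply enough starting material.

Band intensity tracks mature receptor, M, which follows dM/dt = supply − (c + r)M. Here c and r describe destruction following clathrin and raft uptake. Inhibiting clathrin lowers c, but diversion apparently raises r by more, so M shrinks within three hours.

Both terms must therefore be small, which calls for 50 µM Pitstop 2 with 1 µg/mL filipin throughout. Before immunoprecipitating, confirm peripheral staining and that loading-corrected M(treated)/M(vehicle) is near one. Experience elsewhere is inconsistent, so test this in cat cells with neither drug, each separately and both.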